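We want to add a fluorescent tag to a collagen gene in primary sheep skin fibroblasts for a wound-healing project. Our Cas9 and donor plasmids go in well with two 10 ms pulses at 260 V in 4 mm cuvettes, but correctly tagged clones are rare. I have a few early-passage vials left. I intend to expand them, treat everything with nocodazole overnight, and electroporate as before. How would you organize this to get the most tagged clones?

Spend one vial on a pilot before risking the rest. In mouse fibroblasts, an overnight arrest can turn a well-tolerated program into one that kills the majority, and your sheep cells may respond similarly.

Treat part of the culture with 0.7 µg/ml nocodazole for 15 hours. Give equal portions 195, 220 or 260 V, leaving a fourth unpulsed. Survival the next day is the number alive after pulsing divided by the number alive in that fourth portion. Multiply each live count by its transfected fraction, and use the voltage with the highest product.

Keep the remaining culture untreated to try a potentially better route, as pretreatment offers only a small editing gain. Mix 7 µl of 2.5 mg/ml nocodazole into a final cuvette volume of 250 µl, pulse at 260 V, and seed into drug-free medium, renewing it 15–18 hours afterward.

The roughly fourfold benefit possible in a mouse reporter is unproven for sheep or endogenous genes, and results elsewhere conflict. Compare with an equal volume of DMSO, judging by junction PCR and sequencing after ten days.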